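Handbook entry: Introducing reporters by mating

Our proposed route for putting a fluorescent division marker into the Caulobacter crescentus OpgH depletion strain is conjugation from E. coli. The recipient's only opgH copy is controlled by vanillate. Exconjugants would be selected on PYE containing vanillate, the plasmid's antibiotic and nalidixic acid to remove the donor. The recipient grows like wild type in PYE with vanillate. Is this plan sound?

Change the selection medium to M2G. OpgH depletion strains can be unrecoverable in PYE yet obtainable in M2G, despite growing well in PYE once made. This rests on a brief observation, and nobody knows the cause.

1. Grow the recipient in M2G with 0.5 mM vanillate, and keep vanillate present during mating. Losing OpgH is lethal in either medium.

2. Select on M2G agar with vanillate and both antibiotics at 30°C. Adding a reporter is a fresh construction, so the parent's growth in PYE is no assurance.

3. Allow extra incubation time, since M2G colonies develop slowly. Restreak them and confirm the reporter and the depletion genotype.

4. If recovery fails, spread the reporter mating and a neutral-plasmid mating on both media with matching supplements, and genotype about 24 colonies per medium. If only the control works, examine complementation and reporter toxicity. If neither works, troubleshoot the mating.

5. Use liquid PYE with vanillate for routine culture of the verified strain, and go back to M2G for its next modification.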